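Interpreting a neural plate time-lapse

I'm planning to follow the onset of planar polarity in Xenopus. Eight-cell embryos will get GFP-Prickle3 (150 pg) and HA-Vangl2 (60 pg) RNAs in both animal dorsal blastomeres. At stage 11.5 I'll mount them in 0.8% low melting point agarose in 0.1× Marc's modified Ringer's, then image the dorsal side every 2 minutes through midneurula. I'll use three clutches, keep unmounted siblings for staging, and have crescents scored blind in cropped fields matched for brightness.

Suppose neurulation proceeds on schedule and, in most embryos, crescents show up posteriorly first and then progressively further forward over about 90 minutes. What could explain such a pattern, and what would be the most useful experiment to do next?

Between injection and a scored crescent, the RNA must be inherited and translated, the GFP must mature, and Prickle3 must gather with Vangl2 at one cell edge. Uneven inheritance could make brighter regions appear to polarize first, but you match brightness, and mosaicism should vary among embryos. GFP has had hours to mature by stage 11.5, so that is unlikely to create the sequence either.

The tagged proteins could also assemble on a different schedule from native ones. At these modest doses, a general shift in onset is plausible, but inventing a reproducible posterior-to-anterior order would require a systematic regional bias, which is much less likely. Staining endogenous Vangl2 in staged, uninjected siblings would check this. Finally, cells move during imaging, so track them to confirm that the front advances through newly polarizing cells.

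The likeliest reading is that polarity really does develop from posterior to anterior. A cue could be spreading from the blastopore region by diffusion, cell-to-cell relay or mechanical strain. Alternatively, advancing mesoderm could instruct the overlying cells in sequence, or posterior cells could simply mature earlier, with nothing travelling at all.

The most useful next experiment is to interrupt the plate transversely before the front arrives, leaving the mesoderm intact and keeping the margins apart, alongside cuts allowed to heal and lengthwise cuts. Failure to polarize only in front of the maintained gap would support transmission through the plane of the tissue. Polarization there on schedule would favour local timing or a signal from below.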